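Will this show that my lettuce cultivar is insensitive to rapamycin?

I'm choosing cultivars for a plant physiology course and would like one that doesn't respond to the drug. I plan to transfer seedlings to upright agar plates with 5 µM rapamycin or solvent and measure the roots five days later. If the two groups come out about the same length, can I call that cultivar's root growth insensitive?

Measure growth day by day before you make that claim. Similar final lengths could mean either no response or a brief one followed by normal growth. The second happens in wild-type Arabidopsis on Phytagel, where 10 µM rapamycin inhibits roots for just a day or two and barely changes the six-day total. For lettuce on agar at your dose, that is a risk to check.

You can use the plates you already planned, with 0.1% DMSO in both treatments. Dot each tip's position on the back at transfer and every 24 hours. Scan at the end, measure the gaps, and calculate this for each cultivar:

Daily ratio = mean growth on rapamycin that day ÷ mean growth on solvent that day.

Don't use cumulative lengths, which blur recovery.

If ratios stay near 1 throughout, report no detectable inhibition under your conditions. If they fall and stay low, use the totals. If they dip and rebound, call the response transient and, provided the dip is large and repeatable enough, try comparing cultivars within one common early window.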